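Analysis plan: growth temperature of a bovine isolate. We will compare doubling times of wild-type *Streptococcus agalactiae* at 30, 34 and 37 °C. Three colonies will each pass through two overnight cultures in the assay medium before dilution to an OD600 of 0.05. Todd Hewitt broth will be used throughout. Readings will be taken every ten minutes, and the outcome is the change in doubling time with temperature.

Preculture can distort such a comparison when *S. agalactiae* is passaged in chemically defined medium, which can enrich mutants of the fatty acid synthesis repressor FabT within one to three overnights. Our cells stay in Todd Hewitt, where that selection has not been seen. We will therefore keep both overnights, and no *fabT* sequencing is needed. For each blank-corrected curve, we will fit the linear region of ln(OD) against time and calculate doubling time as ln(2) divided by the slope. Temperatures will be compared using colonies as biological replicates.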